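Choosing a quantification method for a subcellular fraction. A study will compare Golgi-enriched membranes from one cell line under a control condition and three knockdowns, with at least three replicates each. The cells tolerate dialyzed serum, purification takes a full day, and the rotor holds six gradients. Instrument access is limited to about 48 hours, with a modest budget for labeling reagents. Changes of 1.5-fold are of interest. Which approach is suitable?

I would use triple SILAC, combining cells before homogenization. Conditions within a mixture then share the whole purification, removing much of the variation that could hide a 1.5-fold change.

1. Label for at least six doublings with light, medium (Lys4/Arg6) or heavy (Lys8/Arg10) amino acids. Add 200 mg/L proline to limit arginine conversion, and confirm over 97% incorporation.
2. Make six mixtures from independent cultures, each containing control and two knockdowns: A and B, A and C, and B and C, each twice with labels rotated. That gives four replicates per knockdown in one spin.
3. Save some of each mixed homogenate to distinguish changes in expression from changes in Golgi recovery.
4. Digest 20 to 50 µg per preparation and separate into three high-pH fractions. Eighteen two-hour runs take 36 hours, leaving time for loading and inputs.
5. Center log ratios on Golgi residents and test with limma, accounting for shared controls.

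First, blot an unlabeled pilot gradient for GM130 and a Golgi enzyme. A knockdown that fragments the Golgi may shift its band, in which case you should collect more broadly.

If your culture volumes make SILAC too expensive, dimethyl labeling is very cheap, and label-free DIA needs no labels. Both require twelve separate gradients, so spread these over three days with every condition represented each day.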